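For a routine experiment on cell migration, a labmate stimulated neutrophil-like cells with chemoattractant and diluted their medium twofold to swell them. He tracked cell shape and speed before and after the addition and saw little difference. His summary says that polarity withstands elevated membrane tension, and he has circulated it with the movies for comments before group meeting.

Establish which dilution actually increases tether force before drawing that conclusion. Cells of this kind can offset a halving of osmolarity, so continued migration may simply mean that tension stayed near baseline. A fourfold dilution is more likely to raise it and abolish polarity.

He should test twofold, threefold and fourfold dilutions without changing chemoattractant concentration, measuring each cell before treatment and around five minutes into it. On the AFM, that means a concanavalin A-coated cantilever, a 100 pN contact for 5–10 seconds, and a 10 µm retraction held until breakage. He should retain only single force steps occurring within 15 seconds. A step F gives apparent tension F²/(8π²B), using B = 2.7 × 10⁻¹⁹ J.

He can then repeat the tracking at the lowest dilution that dependably raises force, and corroborate it with 40% radial stretch against a pre-stretched substrate control. Evidence for buffering is limited and not consistent between labs, which is why he must check his own cultures. For now, his summary can say only that polarity survived twofold dilution.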